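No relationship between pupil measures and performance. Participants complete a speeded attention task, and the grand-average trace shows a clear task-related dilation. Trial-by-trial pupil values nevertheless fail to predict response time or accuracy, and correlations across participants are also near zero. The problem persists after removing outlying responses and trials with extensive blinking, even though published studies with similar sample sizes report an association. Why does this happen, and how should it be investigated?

Most likely the single-trial measures are too noisy, or mix opposing effects. A clear average dilation shows that the task moves the pupil, but says little about whether its variation is reliable.

Check reliability first by correlating participants' odd-trial and even-trial means, for both pupil and performance. Values below about 0.7 will substantially weaken correlations across people, and ceiling accuracy leaves nothing to predict. More trials or a harder task will help. Detecting a correlation of 0.3 also takes about 85 participants, and small published studies often overestimate effects.

Next, plot response time against within-person quintiles of baseline and evoked dilation separately. Both small and large baselines can accompany poor performance, cancelling a linear correlation. Fit a mixed model with baseline, baseline squared, dilation, trial number and gaze position.

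Timing can also hide an association, because slower responses produce later dilations that a fixed window misses. Plot trials as a heatmap sorted by response time. If the peak follows the response, model stimulus and response contributions separately. If baselines are still falling from the previous trial, leave at least three seconds after responses. If target timing is predictable, also try the pupil's slope from about 700 ms before to 300 ms after onset, checking its reliability too. It can capture last-moment preparation that mean size misses.

Finally, add a simulated effect of the published size to your raw data and rerun the pipeline. If you recover it consistently, report the null with confidence intervals, since the association may not hold for this task.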